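Anyone screening culture fluids for antimicrobials would assume that a strong buffer protects the assay. I read that it may not. Acidic fluid rich in lactate can dim fluorescent reporter bacteria and flatten the two peaks used to judge membrane damage. The mechanism is unknown, but neutralizing the fluid first can restore them.

Mass spectrometrists likewise trust routine desalting to clean their peptides. It can lose some and let polymers and detergents through, which probably keep others from acquiring the charge needed for detection. I see one pattern, if not one mechanism: the target arrives with company that stops it from registering.

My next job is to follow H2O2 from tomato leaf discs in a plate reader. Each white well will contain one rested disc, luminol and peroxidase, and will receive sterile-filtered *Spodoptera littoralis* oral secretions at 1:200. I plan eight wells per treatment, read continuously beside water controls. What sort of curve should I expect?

Here too, a complex fluid shares a well with the reporting chemistry. The secretions take the place of the culture fluid or detergents, and light production that of fluorescence or ionization. I suspect the curve will be low or flat even if the discs respond, which would tempt me to say that tomato ignores this insect.

I can't be sure with this species and format. What is known is that crude *Mythimna loreyi* secretions dim luminol at just 1:500 and can mask a rice leaf burst completely. Their remedy is dialysis, which I couldn't have deduced from either reading. Filtering or heating is unlikely to help.

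I will compare water, crude secretions and secretions dialyzed at 3.5 kDa in disc-free wells, with and without 2 µM H2O2. A smaller increment in crude secretions would confirm interference. If dialysis restores it, I will try the retained fraction on discs at 1:100 and record for five hours.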